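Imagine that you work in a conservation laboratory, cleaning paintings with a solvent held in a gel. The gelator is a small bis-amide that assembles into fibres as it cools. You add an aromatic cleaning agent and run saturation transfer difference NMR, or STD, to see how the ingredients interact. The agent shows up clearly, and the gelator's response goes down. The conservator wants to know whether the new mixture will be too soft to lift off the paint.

Many of you will say yes, because one molecule has evicted the other. But that assumes a fixed number of seats, and these fibres can add seats. The agent could be helping to build them, even if it is bulky and keeps coming and going. Gelator STD might drop because more gelator has dissolved, or because the fibres release it more slowly. Those explanations can mean opposite things for your conservator.

So find out where everything is. Make a control with exactly the same gelator concentration, let the signals settle, and take fully relaxed proton spectra with a coaxial standard. You see only the mobile molecules. Divide visible concentration by total, subtract from one, and you have the solid fraction.

Now ask whether the agent is rigid. Run carbon-13 cross-polarisation magic angle spinning in a sealed rotor, because evaporation would precipitate it and fool you. Broad peaks suggest incorporation. Sharp ones matching the pure solid, plus extra diffraction reflections, mean it crystallised separately.

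Then return to STD. Irradiate where only the network resonates, for a quarter of a second up to six seconds. Divide the intensity lost by the reference intensity, fit STDmax[1 − exp(−kt)], and compare STDmax times k. That initial slope limits relaxation and rebinding bias.

Put it together. If the agent has STD and broad carbon peaks, and more gelator is solid, your gel may well be stiffer. Weak STD without carbon peaks suggests surface contact and perhaps no change. With neither, and more gelator dissolved, expect softening and check whether gelation has slowed.

For a cross-check, warm the sample and follow proton T₁. An incorporated, exchanging agent tracks the gelator until melting, while a free one behaves as in solution throughout.

Remember that very slow exchangers escape STD, and that support for this approach is slim and comes from water-based gel. Finish on the rheometer, and don't trust a difference of only ten percent.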